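A hasty reader of a faint cleavage band would decide that the enzyme caspase-8 can barely cut the protein gasdermin E. Yet it cuts markedly better when the standard neutral buffer is made mildly acidic, although nobody knows why. In general, a default condition understates any candidate whose working range lies elsewhere.

Exercise

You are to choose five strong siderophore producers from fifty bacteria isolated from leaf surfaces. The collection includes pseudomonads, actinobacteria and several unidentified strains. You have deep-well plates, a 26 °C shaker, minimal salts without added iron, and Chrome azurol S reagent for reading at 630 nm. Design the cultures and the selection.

Solution

These diverse isolates, like enzymes, are unlikely to share an optimum, and one growth medium would act as the default buffer does. Strains that it suits poorly would lose their places in the five. Among soil bacteria, succinate alone can conceal a productive Rhodococcus, and glucose alone a productive Pseudomonas. Leaf isolates may behave similarly, which a change in rank between substrates would reveal. Unlike pH, carbon sources form no scale to bracket, so distinct ones must be tried.

Inoculate washed cells into separate 20 mM glucose and succinate cultures, with 5 mM benzoate as a third where feasible. Compare about 70 mM phosphate with one-tenth strength on several strains, since lowering it to spare the reagent can sacrifice yield. Sample on days 3, 5 and 9, diluting full-phosphate supernatants and blanks fivefold in water. Select on each isolate's highest titer across conditions.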